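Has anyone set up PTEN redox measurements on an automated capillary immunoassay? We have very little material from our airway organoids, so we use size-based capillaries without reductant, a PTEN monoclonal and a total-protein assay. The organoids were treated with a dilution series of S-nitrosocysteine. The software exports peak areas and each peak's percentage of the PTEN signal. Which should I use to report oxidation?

**Best answer:** The usual choice is the oxidized peak's percentage, but that counts only protein your antibody recognizes. S-nitrosocysteine can leave PTEN oxidized and poorly detectable, making the percentage too small. Capillaries depend on antibody binding just as membranes do.

Export the reduced peak's area and divide it by total protein, never by total PTEN area. With that value as R, report **100 × (1 − R_dose/R_untreated)** as percent loss of reduced PTEN.

The supporting evidence comes from conventional blots with one monoclonal, so verify the behavior on your instrument. After removing any free alkylator, incubate thirds of each SDS lysate with vehicle, 20 mM DTT or 20 mM ascorbate, shielded from light, for 30 minutes at 25°C. Finish with non-reducing buffer containing 100 mM maleimide, having checked instrument compatibility, and analyze them in one run.

If total PTEN area sinks with dose but DTT restores it, oxidized protein was being missed. No rescue by ascorbate favors a disulfide, as long as a known S-nitrosothiol responds. Loss that persists after DTT cannot be counted as reversible oxidation.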